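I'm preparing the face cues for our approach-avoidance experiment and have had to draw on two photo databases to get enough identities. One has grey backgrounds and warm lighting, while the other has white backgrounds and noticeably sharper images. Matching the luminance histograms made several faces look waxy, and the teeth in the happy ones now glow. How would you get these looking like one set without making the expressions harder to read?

Go back to the originals and match only the mean and standard deviation of luminance within the face. Full histogram matching forces every image into the same tonal distribution, which is probably what flattened the skin and brightened the teeth, especially if the backgrounds were included.

First align the eyes, equalise face size and put everyone on the same mid-grey, using an oval mask if hair edges are awkward. Correct the warm set's white balance, then blur the sharper set slightly, starting with a Gaussian sigma of 0.5 to 1 pixel at final size.

Next adjust the lightness channel in Lab space. Estimate the adjustment from skin in each person's neutral photo, if you have one, and apply it to all their expressions, so smiles keep their natural contrast. Check that the teeth aren't clipping. If colour still gives the source away, use greyscale. The SHINE toolbox's lumMatch can match mean and contrast within a mask.

Above all, balance the databases across expression and approach or avoid conditions, so leftover differences can't masquerade as your effect. Then have 10 to 15 people label the expressions and rate their intensity at your actual presentation duration, and drop identities that read poorly.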